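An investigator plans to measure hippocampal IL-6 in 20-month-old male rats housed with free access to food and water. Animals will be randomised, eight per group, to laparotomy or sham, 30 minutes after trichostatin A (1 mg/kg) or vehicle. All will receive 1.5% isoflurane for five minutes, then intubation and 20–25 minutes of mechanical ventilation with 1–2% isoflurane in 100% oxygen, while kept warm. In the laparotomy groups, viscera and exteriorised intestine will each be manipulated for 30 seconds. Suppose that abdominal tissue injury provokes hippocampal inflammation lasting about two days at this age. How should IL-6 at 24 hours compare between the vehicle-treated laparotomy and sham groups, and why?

A sham comparison relies on the control procedure leaving room for surgery to add a response. That is easy to assume in young adults, but 20-month-old rats have more reactive microglia and may have higher baseline cytokines, so isoflurane, intubation and ventilation with oxygen could themselves raise hippocampal IL-6. Both groups receive these exposures, however. To hide the surgical effect, they would have to drive IL-6 close to its ceiling and hold it there for a day. That is unlikely after about half an hour of modest anaesthesia in warmed, ventilated animals. A somewhat raised sham baseline is more plausible and would leave the direction of the comparison intact.

The other assumption is that IL-6 is still elevated when you sample. Circulating IL-6 often peaks within hours of surgery and is cleared quickly, so an early pulse could be missed. Here, though, you are measuring hippocampal tissue, and the inflammation is taken to last about two days. Sampling at 24 hours falls well within that period, when activated glia should still be producing cytokines. IL-6 would have to return to baseline well ahead of the rest of the response for the difference to disappear, and nothing here suggests that.

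I would expect hippocampal IL-6 to be higher in the vehicle-treated laparotomy group than in the vehicle-treated shams. The incision and visceral handling release damage signals and peripheral cytokines, which reach the brain through vascular and vagal signalling and stimulate its age-primed glia. Because vehicle, anaesthesia, ventilation and warming are matched, the difference can reasonably be attributed to the surgery and its consequences. The information given predicts the direction of the change, though not its exact size.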